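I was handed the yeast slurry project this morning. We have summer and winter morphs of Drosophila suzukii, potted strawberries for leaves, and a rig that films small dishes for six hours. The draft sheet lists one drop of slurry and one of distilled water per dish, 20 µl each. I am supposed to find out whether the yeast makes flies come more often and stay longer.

What would beating water tell me? The slurry is a damp, visible lump, and flies investigate those even without food in them. Plain agar can far outdraw water and sometimes roughly match a bait, so I need slurry and agar in the same dish.

Could I just top up the water? Probably not, as the gap seems to appear before drying. Whether appearance, moisture or odour causes it is unknown.

I'll heat agar in water alone and set 20 µl drops without scalding the leaves. I'll try 1–2% in fly-free dishes first, looking for a slurry-sized bead that lasts six hours.

Each morph gets slurry versus agar and agar versus water. The evidence rests on a single strain, so that second pairing will show how our flies treat the blank. If the slurry dries quickly, I'll add slurry versus water. I'll randomise leaflets, provide a drinking wick and continue scoring residue.

I'll estimate within-dish ratios and confidence intervals for visits and contact time, keeping pairings apart. If agar beats water and yeast doesn't beat agar, I haven't shown extra attraction, though yeast might still stimulate feeding.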